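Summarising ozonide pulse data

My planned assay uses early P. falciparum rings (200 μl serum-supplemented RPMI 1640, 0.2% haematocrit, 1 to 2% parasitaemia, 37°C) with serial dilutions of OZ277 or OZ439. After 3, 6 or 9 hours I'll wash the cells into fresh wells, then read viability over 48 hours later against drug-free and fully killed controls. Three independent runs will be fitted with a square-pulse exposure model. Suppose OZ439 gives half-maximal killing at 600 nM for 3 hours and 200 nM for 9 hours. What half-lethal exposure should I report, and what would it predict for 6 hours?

Let's multiply first: 600 nM for 3 hours and 200 nM for 9 hours both give 1,800 nM·h. A square pulse assumes steady concentration, so we should ask whether OZ439 decays appreciably. Its peroxide is cleaved by haem and ferrous iron, but it is comparatively stable, and early rings at this low haematocrit and parasitaemia supply very little activator.

We can size that up. Even a 9-hour half-life would only move the 9-hour value to roughly 250 nM, given 600 nM at 3 hours. We expect slower loss than that here, and our matching products show no sign of it.

We should also check that the pulse really ends, because lipophilic OZ439 sticks to plastic and could leach back during growth. Washing into fresh wells leaves that reservoir behind. Substantial carryover would also flatten the dependence on pulse length, whereas we see the full threefold shift.

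So we report a half-lethal exposure of about 1,800 nM·h, or 1.8 µM·h, based on nominal OZ439 concentration for early rings in this medium over 3 to 9 hours. For a 6-hour pulse, we predict half-maximal killing at about 300 nM.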